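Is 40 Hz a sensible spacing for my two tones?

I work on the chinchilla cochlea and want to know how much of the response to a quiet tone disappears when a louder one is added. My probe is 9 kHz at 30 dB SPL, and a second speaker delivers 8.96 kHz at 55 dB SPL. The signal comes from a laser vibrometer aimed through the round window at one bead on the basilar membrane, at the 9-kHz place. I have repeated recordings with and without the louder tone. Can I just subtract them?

The usual approach is to put the suppressor beside the probe and subtract, and its flaw appears when the sensor sums over a long stretch of cochlea. A round-window electrode does that. Hair cell currents around the probe's peak differ in phase and largely cancel, so the difference signal is small, about 18 dB below the whole microphonic at 4 kHz in chinchillas. With that electrode, it helps to put the suppressor at the place of interest and the probe about an octave lower.

Your signal, however, is the motion of one bead. The vibrometer does not sum currents from different places, so that cancellation is absent. Keep your spacing and subtract as planned.

1. Select a steady portion of each recording containing whole cycles of both tones. A 100-ms window works and puts the tones four frequency bins apart.
2. Average each condition with the same probe starting phase, then take the complex Fourier amplitude of the velocity, V, at 9 kHz.
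3. Calculate V(probe) − V(probe + suppressor). Keep the values complex, because suppression can change phase as well as magnitude.
4. To express the reduction in decibels, calculate 20 × log10(|V(probe)| / |V(probe + suppressor)|).
5. Take half the difference between repeated recordings as your noise estimate, and check that the responses and their difference clear it by at least 6 dB. If the suppressed response is lost in noise, report the reduction as a lower bound.
6. Compare early and late probe-alone recordings to confirm that the preparation stayed stable.

In a sensitive ear, you should see clear suppression, because a quiet tone is strongly amplified at its own place. Dropping the probe an octave would work against you, since the bead's response to that frequency is nearly linear and offers little to suppress.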